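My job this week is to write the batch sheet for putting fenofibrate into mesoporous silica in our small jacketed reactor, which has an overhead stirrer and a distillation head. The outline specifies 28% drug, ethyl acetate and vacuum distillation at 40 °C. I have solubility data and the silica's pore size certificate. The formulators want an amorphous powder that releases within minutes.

The distillation line needs rewriting. At 40 °C I risk crystals and slow release, whereas hot solvent probably keeps fenofibrate dissolved while it enters the pores. Turning up the jacket under vacuum would only boil the cool liquid faster. I will specify stirred, vented distillation at atmospheric pressure, around 77 °C, until free liquid disappears, followed by 30 minutes below 10 mbar. Any change of solvent or loading can wait. Since this is unproven in our reactor, I will verify release against a cool batch under non-sink conditions.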